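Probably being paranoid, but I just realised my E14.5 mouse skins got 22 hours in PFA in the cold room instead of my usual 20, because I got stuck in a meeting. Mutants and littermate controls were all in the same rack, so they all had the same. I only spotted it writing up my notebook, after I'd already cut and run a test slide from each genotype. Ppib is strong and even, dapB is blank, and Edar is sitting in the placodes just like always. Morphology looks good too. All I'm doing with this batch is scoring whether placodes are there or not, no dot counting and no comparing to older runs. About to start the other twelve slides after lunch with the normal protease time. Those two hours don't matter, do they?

No, those two hours don't matter. Going from 20 to 22 hours in cold PFA is a small change, and your test slides have already shown that it did no harm. Meaningful overfixation would give weak or patchy signal, whereas you have strong, even Ppib, blank dapB and Edar where it belongs. Mutants and controls were also fixed together, so the comparison is fair.

Note the 22 hours in your notebook and run the other twelve slides after lunch with your normal protease time.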